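Passing a test can be strong evidence even when failing it means little. Trouble starts when such a test becomes compulsory.

Biochemists identify partners in a membrane complex by capturing one protein and seeing which others accompany it. Genuine partners often fail the reverse experiment, possibly because their tags are buried or the complex separates. Requiring success both ways therefore shortens the membership list, and migration together on a native gel provides a separate test.

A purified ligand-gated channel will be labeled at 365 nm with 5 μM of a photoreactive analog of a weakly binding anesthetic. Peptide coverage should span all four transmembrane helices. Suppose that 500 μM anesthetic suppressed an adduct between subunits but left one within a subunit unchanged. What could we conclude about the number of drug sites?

We would have good evidence for one site and no upper limit. Competition, like reverse capture, can miss a true positive, so announcing a single site could hide a second. Limited evidence shows that real sites can withstand a 100-fold excess. The reason differs from that in pull-downs: the probe may bind more tightly, or share the pocket.

Prioritize the protected site and report the other as unresolved. Compare both at 3, 10, 30 and 100 μM probe. An early plateau favors a pocket, whereas linear growth suggests weak or nonspecific binding. Seek structural support within one or two helical turns of the adduct, then mutate that pocket's lining and measure baseline function and drug response.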